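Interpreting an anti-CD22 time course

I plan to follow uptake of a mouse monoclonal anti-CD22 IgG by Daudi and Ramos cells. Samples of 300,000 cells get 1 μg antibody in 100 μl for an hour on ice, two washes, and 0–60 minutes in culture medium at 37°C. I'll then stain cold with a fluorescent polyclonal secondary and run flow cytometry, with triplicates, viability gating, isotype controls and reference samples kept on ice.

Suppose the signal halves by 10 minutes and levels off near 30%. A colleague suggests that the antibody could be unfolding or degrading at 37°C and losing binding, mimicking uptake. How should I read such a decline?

The secondary reports only primary antibody still accessible on intact cells, so a decline could mean that the antibody has moved inside, fallen off or become unrecognisable.

For unfolding or degradation to explain the curve, half of the bound antibody would have to be inactivated within ten minutes. Intact mouse IgG normally remains active for days at 37°C in culture medium, and its domains generally unfold only at roughly 60°C or above. Neither ordinary medium nor viable B cells provide enough extracellular proteolysis to close that gap. The proposed mechanism is too slow by orders of magnitude, while lysosomal degradation would require uptake first.

Dissociation is more credible, because warming speeds release and the washes have removed free antibody. However, it would require a bound half-life of only minutes for most of the antibody, with the remainder staying attached. An IgG that stains well, survives washing and can bind bivalently usually leaves much more slowly, so dissociation is likely to be a minor contribution. CD22, meanwhile, undergoes rapid clathrin-mediated endocytosis, and substantial uptake within minutes fits its behaviour in these cells.

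The decline should therefore be read as rapid internalisation of antibody-bound CD22, with about half of the initial surface antibody cleared by ten minutes and about 70% at the plateau, relative to the iced reference after background subtraction. These are net figures: CD22 can recycle, so the remaining 30% may reflect a balance of uptake and return as well as a slowly internalising pool. Antibody instability gives no reason to change the plan.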